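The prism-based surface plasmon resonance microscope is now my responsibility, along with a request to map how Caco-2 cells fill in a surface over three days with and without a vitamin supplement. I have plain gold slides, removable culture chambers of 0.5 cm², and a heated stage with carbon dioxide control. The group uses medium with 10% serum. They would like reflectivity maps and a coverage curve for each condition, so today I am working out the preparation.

Coating the slides with polyethyleneimine (PEI) comes first. I'll cover the gold with a sterile 100 µg/mL solution for two hours at 37°C and wash twice with sterile water, as dissolved PEI damages cells. Leaving the metal bare is tempting when the field reaches only a few hundred nanometres, but a thin cationic film should draw more of each cell into that range than serum proteins would.

Next I need enough cells. Taking 20,000 per ordinary 0.32 cm² well as my guide, I need about 31,000 per chamber. Half as many would probably give a scattered signal.

My baseline must follow coating and equilibration in the appropriate warm medium, since both change refractive index. I'll image every 15 minutes, subtract the mean cell-free background, watch a coated blank for drift, and confirm final coverage with crystal violet.

I am borrowing nanocup settings, and the published picture is mixed, so I'll first try several PEI concentrations and densities against plain gold. Some uncoated chambers will stay in the real run, in case PEI conceals the vitamin's effect.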